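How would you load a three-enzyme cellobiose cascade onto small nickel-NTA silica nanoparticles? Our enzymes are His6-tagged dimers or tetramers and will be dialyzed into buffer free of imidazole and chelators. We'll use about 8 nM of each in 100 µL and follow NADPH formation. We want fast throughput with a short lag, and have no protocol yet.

People generally worry that leftover eluent will block the tags, but dialysis removes that concern. I'd think instead about having several multivalent partners competing for one sticky support. If they attach faster than they can trade places, early encounters shape the lasting layout.

Your enzymes may stitch the silica into clusters, with neighbors probably chosen during loading. Tipping them in together could leave you with slower transfer of intermediates and an unfairly low opinion of the material.

On ZnS surfaces, enzymes introduced in the order in which they act can give better flux than a premix, and the reverse order can give worse. Even there, labs report mixed outcomes. Nickel-NTA may also allow more exchange, so treat this as a lead to test.

Suspend the particles in buffer, gently mix in the first enzyme, and wait 10 minutes. Repeat with the second and third. In another tube, precede each enzyme with a fresh third of the particles, keeping 10 minutes between additions, a refinement that can help on quantum dots. Give these, a premix and a particle-free sample equal enzyme concentrations and the same final incubation. Measure triplicates without agitation and choose the highest flux.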